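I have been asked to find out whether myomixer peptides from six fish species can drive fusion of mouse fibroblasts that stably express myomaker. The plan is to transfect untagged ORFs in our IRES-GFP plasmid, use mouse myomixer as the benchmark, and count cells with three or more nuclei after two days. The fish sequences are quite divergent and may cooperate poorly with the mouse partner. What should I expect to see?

I am looking for partial activities, yet my only evidence that the vector is suitable will come from the best-matched protein. Something that works comfortably can tolerate a construct in which a borderline performer vanishes. Seeing the marker would not reassure me, since it is a different product from the one doing the work.

I expect the mouse peptide to fuse cells and the fish peptides to give anything from clear fusion to none. The blanks trouble me. In some small fusogens, IRES-GFP downstream of an untagged ORF is enough to make a weak protein score as dead in green cells. No one knows the cause, so I can't assume that myomixer behaves likewise. But if it does, I would be claiming a species barrier that depended on my plasmid.

I will therefore clone all six and the mouse peptide untagged, each alone on its transcript in the same backbone, and base my calls on those. GFP goes in parallel wells, and empty vector sets the background. I will stain nuclei and F-actin and score both formats at the same times. If the cassette is hiding activity, some reporter negatives should reproducibly fuse without it. No negative gets a tag until it has had that test.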